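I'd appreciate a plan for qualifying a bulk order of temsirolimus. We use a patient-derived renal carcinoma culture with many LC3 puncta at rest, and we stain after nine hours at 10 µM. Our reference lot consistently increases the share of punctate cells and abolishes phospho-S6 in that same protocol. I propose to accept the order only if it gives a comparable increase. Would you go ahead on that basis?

Yes, go ahead and require the increase. Such a rule rejects good drug where active inhibitor lowers LC3, as 40 µM temsirolimus does in RCC4 cells at 9 hours. Your cells' renal origin and busy baseline resemble that case, but your reference lot consistently raises puncta in the very protocol you will use. That settles the direction, whether the fall in RCC4 owes more to baseline, dose or timing.

1. Take acceptance limits from at least three reference-lot runs without chloroquine. Your existing records will do.

2. Treat cells with vehicle, the reference lot or the new lot side by side, at 10 µM for nine hours.

3. Stain and score them with your usual settings and puncta threshold.

4. Blot parallel wells for phospho-S6 and total S6, again without chloroquine.

Accept the order if puncta rise within your limits and phospho-S6 is lost with total S6 unchanged. If the reference behaves normally and the new lot fails to give that rise, hold the order and check its preparation and dosing.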